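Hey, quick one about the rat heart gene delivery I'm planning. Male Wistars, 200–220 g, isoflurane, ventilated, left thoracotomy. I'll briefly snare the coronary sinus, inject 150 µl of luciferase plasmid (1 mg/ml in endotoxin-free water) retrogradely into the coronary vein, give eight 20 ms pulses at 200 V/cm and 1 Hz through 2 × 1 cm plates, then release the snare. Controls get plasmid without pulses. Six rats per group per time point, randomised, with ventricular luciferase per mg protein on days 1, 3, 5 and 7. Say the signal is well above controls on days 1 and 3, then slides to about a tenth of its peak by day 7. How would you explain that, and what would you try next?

Let's start with what luciferase reports. It turns over within hours, so we are measuring ongoing expression. The early advantage over unpulsed controls shows that the pulses improved delivery, and the decline means that templates are going quiet, templates are being lost, or expressing cells are dying.

Could the pulses be killing those cells? They can disturb rhythm and injure muscle near the plates, and plasmid in water adds a brief osmotic insult. However, lethal electrical or osmotic injury occurs mostly within hours to a day, and those cells would contribute little signal. To explain our curve, roughly nine-tenths of the expressing cells would have to work well through day 3 and then die. That is unlikely at this moderate field strength, though some local damage is plausible.

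Could immunity clear them? A response to luciferase would only be getting established near day 7, so it is unlikely to explain most of the slide. Innate responses to bacterial CpG sequences come earlier and can help suppress expression.

We would read this as successful delivery followed by ordinary transient plasmid expression, most likely from promoter silencing, especially if it is CMV, plus loss of episomal DNA. Next, we would compare a CpG-depleted plasmid or minicircle carrying an EF1α, ubiquitin C or cardiac promoter, following it to days 14 and 28. Measuring plasmid copies and luciferase mRNA in the same tissue would separate silencing from loss, and histology on days 3 and 7 would check for substantial cell death.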